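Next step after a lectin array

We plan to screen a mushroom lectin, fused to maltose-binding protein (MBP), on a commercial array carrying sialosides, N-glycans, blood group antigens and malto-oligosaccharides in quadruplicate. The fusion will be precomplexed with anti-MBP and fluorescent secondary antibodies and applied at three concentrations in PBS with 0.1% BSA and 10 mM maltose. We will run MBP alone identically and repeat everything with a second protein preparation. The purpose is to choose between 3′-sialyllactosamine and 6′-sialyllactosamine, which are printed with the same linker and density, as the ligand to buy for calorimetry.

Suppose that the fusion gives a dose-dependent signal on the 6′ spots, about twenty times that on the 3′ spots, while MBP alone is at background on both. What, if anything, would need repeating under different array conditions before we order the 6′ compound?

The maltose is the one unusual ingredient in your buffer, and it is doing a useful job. It reduces binding of the tag to the printed malto-oligosaccharides, although it may not abolish it, since antibody-clustered MBP can grip a dense spot at several points. If you wanted to know whether the lectin recognizes those glucans, leftover tag binding would be a real problem. Your purchase depends only on the two sialosides, however, and on both of them MBP alone, with the same antibodies, gives background.

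Is there anything else that could favour the wrong isomer? Maltose occupying the lectin's own site would compete with both alike. Multivalency may exaggerate the preference, so the dissociation constants need not differ twentyfold, but with linker and density matched it should still favour the better ligand. Ordinary spot variation cannot plausibly explain so large and dose-dependent a difference across quadruplicates, and your second preparation covers an odd batch.

I would order the 6′-sialyllactosamine for calorimetry without repeating anything under different array conditions.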